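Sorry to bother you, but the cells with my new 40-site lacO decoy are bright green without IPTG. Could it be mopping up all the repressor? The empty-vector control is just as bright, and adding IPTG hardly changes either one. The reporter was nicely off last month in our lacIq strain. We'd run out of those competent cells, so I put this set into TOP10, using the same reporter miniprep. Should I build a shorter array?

Keep the array as it is, because the host is almost certainly the problem. TOP10 lacks lacIq, and its lac deletion is generally listed as removing lacI too, so unless a plasmid supplies LacI, your reporter has nothing to switch it off. Your empty vector was just the right control: it is equally bright with no array present, and the weak IPTG response fits a promoter that is already fully on.

Put the reporter into last month's lacIq strain with either the decoy or the empty vector. You can make competent cells from a glycerol stock by growing to an OD600 of about 0.4 and using the calcium chloride or TSS method. If you froze last month's reporter strain, start from that, since you'll only need to introduce one plasmid. Otherwise, borrow a lacIq strain such as JM109 or TOP10F', checking that its resistance markers don't clash with yours.

For the repeat, grow three colonies of each overnight with both antibiotics, dilute 1:100, and try 0, 10, 30, 100 and 1,000 µM IPTG. Read fluorescence per OD after about four hours, including cells without a reporter for background. The empty-vector control should be dim without IPTG and bright with it. A working decoy should raise the uninduced signal, shift the response to lower IPTG, or both.

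A shorter array, perhaps 10 or 20 sites, is only worth building if that control turns off and the decoy stays fully on. If both stay bright, test the reporter alone, and check the decoy backbone for a lac operator, since many high-copy cloning vectors carry one and can soak up LacI themselves.

TOP10 is still a good place to store the array, as it is recA deficient. Repeats can shrink, so check the insert size by digest before and after moving it.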